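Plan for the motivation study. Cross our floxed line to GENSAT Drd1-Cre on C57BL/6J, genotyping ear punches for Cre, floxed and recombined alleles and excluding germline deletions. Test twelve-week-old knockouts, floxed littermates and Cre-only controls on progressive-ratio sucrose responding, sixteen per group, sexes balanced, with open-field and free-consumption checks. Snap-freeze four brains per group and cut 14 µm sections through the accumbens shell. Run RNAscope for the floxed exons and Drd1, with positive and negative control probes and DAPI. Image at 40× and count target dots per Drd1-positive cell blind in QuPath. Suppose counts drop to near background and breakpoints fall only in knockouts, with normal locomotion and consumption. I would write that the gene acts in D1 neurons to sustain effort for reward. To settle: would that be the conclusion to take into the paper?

The claim depends on where the deletion ends up, so I start with the allele in the parents. Recombination in the germline could turn a conditional knockout into a body-wide one, but genotyping for the recombined allele and excluding those animals deals with that. The transgene could alter behaviour through its insertion site or Cre itself, yet the Cre-only mice respond normally. Normal locomotion and consumption also make gross motor impairment or reduced appetite unlikely explanations for the lower breakpoints.

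Next I consider the transcript. A shortened message could survive deletion, but a probe against the floxed exons would not mistake it for the intact one. Degraded RNA could mimic a knockout, although the positive control and retained Drd1 signal argue against that. I therefore believe the loss in D1 cells of the shell. Cre will also act in dorsal striatum and other D1 populations, beginning before adulthood, but the proposed sentence claims neither an accumbens site nor an adult-specific role.

At the counting step, however, every Drd1-negative cell drops out of the analysis. Recombination is permanent, so transient or ectopic activity of this BAC transgene could have removed the gene from neighbouring cells, including D2 neurons, which also influence effort. An ear punch would miss deletion confined to the brain. Selective loss and broader striatal loss would then give the same reported counts and could give the same behaviour. I expect this driver to be largely selective, but the words “in D1 neurons” rest on that expectation, and the existing images can test it.

I would take the conclusion into the paper with one precaution, which is to compare target dots in Drd1-negative cells between genotypes in those same sections. If their signal is preserved, or they never express the gene even in controls, the risk of blaming the wrong cell type is small, and I would be fairly confident in the sentence as written.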